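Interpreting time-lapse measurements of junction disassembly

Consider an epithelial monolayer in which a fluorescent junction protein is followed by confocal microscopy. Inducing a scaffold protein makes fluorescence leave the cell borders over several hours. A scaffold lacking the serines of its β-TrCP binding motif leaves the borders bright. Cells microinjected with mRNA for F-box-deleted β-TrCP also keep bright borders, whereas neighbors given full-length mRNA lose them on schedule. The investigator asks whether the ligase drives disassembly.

Such movies can arise whenever disassembly needs an accessible motif. Substitution removes the binding surface, and the truncated receptor masks it, so either may displace an unknown partner. The full-length control cannot exclude this, since intact receptor might let go more readily. The movies therefore demonstrate a motif requirement only.

To test the ligase, delete both β-TrCP paralogs and prepare a matched line with receptor restored. Film wild-type scaffold, mutant scaffold and uninduced controls in these lines and their parent. At a fixed time, divide induced by uninduced border fluorescence within each line. The decisive comparison is between the two scaffolds. If knockout erases their difference and restoration recovers it, motif-dependent disassembly needs the ligase. If wild type still clears borders better, the motif probably has another role.

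RNA interference is a weaker test, because residual receptor may sustain disassembly even when a known substrate is stabilized. Experience here rests largely on one protein, with conflicting results among laboratories, so verify the answer in the monolayer being imaged.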